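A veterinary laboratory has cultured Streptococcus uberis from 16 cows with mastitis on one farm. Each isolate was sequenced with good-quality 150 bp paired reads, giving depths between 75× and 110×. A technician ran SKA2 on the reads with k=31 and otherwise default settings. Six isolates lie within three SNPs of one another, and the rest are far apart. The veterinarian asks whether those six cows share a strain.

Keep the default analysis and report the six isolates as a close cluster.

**1. When would such small distances be suspect?**

They would be suspect with reads below about 30×. SKA2 removes errors by discarding k-mers seen fewer than five times, and in shallow data many real k-mers go too. Near 20×, an alignment can lose most of its SNPs. One would then choose a lower `--min-count` using `ska cov` and rebuild.

**2. What settles the matter for this herd?**

The shallowest isolate has 75× depth. Its k-mer coverage is at most depth × (L−k+1)/L, where L is read length, giving 75 × 120/150 = 60. Even after ordinary quality filtering, true counts sit far above five. Lowering the threshold would recover almost nothing and could admit errors.

**3. What should the veterinarian be told?**

The six cows carry nearly identical isolates, consistent with transmission or a common source. State the depth and settings, and note that SKA2 can miss SNPs in repeats or within 15 bases of another variant at this k.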